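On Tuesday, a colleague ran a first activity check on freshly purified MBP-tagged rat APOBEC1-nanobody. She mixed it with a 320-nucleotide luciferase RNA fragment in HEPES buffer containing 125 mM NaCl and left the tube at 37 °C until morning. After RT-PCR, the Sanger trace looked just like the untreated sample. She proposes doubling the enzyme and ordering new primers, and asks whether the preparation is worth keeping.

Review: She should keep it, since an active preparation would probably give the same trace. Editing by this fusion is expected to vanish from Sanger reads by 75 mM NaCl, and extra enzyme is unlikely to rescue it at 125 mM.

The repeat should contain 1.2 µM protein, 0.1 µM RNA, 20 mM Tris pH 7.5, 5 mM DTT and RNase inhibitor, with NaCl totalling about 20 mM. That total includes storage salt, calculated as stock concentration times its fraction of the volume. Her temperature was right, as 25 °C would also blank the assay. After 16 hours, she should measure T/(C+T) on the sense strand at unpaired cytosines preceded by A or U. A minor T peak near 25% is a pass.

The exact cutoff is unknown and reports from elsewhere disagree, so she should add 50, 75 and 150 mM tubes and a control without protein.

If confirmed, the inhibition will help in fixed samples, where she can bind in cold PBS and then start editing by lowering salt and warming.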